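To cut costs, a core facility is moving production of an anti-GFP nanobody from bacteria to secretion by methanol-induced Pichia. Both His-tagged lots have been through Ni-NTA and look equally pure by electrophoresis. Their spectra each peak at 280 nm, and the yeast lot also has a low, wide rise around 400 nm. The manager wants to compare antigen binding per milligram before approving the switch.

The rise around 400 nm cannot come from the nanobody's ordinary amino acids. It suggests bound Pichia pigment, and the remedy follows from how each measurement arises.

Electrophoresis compares stained polypeptides, so matching lanes say nothing about pigment. Absorbance, however, is additive:

A(measured) = A(nanobody) + A(pigment).

Any pigment contribution at 280 nm inflates the estimated mass and lowers apparent binding per milligram. Whether pigment impairs binding itself is unknown.

Next, consider the column. The resin holds the nanobody, and the nanobody holds the pigment. Imidazole competes for nickel and leaves the second attachment intact. Salt screens charges, yet even 1 M NaCl fails, probably because hydrophobic forces and hydrogen bonding also contribute. We therefore need an agent that breaks the second attachment while sparing the first. Lauryldimethylamine N-oxide (LDAO) does this. That choice is empirical, as Triton X-100 has no such effect and Empigen has little.

The order of operations follows, with 20 mM Tris, 150 mM NaCl, pH 8.0 as the running buffer:

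1. Capture must be efficient, so dialyze the medium against PBS before loading Ni-NTA.
2. Stray proteins must leave, so apply 20 column volumes (CV) with 20 mM imidazole.
3. **Pigment must leave while the nanobody is anchored, so apply 20 CV with 1% LDAO.**
4. Detergent must leave next, so apply 30 CV of unsupplemented buffer.
5. Only then elute, using 300 mM imidazole.

If the pigment term is now zero, the eluate will be colorless and read zero between 350 and 500 nm against elution buffer. Since the evidence extends only to a few related nanobodies, test that prediction on small portions purified with and without LDAO, scanned at matched concentrations. Compare their activity and examine the wash on a gel. Reduced activity justifies trying 0.1–0.5% LDAO, whose effectiveness needs a fresh scan, or else hydrophobic interaction chromatography or cation exchange below the isoelectric point, if tolerated.

Determine residual LDAO if the binding assay is detergent-sensitive, then requantify the yeast lot and compare the hosts.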